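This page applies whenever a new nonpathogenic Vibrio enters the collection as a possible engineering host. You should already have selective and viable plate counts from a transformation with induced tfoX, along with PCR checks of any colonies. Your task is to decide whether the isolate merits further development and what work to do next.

1. For weak transformers, try an inducible tfoX-qstR operon before deleting dns. Uptake needs both regulators, so tfoX alone can hide a good host, and swapping plasmids is quick.

2. Run empty vector, tfoX and tfoX-qstR alongside a strong strain. Use 300 ng of donor with matched 3 kb arms to keep comparisons fair.

3. Compare replicate resistant-to-viable ratios logarithmically. Enter zeros as below 1/(viable cells screened), because sensitivity is finite.

4. Read a large increase as suggesting QstR shortage. Expect little benefit in strong or entirely negative isolates.

5. If yields stay low, test a LuxR-responsive reporter at high density. Consider deleting luxO only if it is dim, then recheck growth and production, because many genes respond.

6. Otherwise, measure induced and uninduced competence transcripts, since intact genes can be silent. Change hosts if induction broadly fails, and investigate Dns if it is normal.

7. Measure unselected co-transformation before multiplexing, because one marker cannot establish it.

Either rescue may reach a hundredfold, but support is limited, so trust your own counts.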